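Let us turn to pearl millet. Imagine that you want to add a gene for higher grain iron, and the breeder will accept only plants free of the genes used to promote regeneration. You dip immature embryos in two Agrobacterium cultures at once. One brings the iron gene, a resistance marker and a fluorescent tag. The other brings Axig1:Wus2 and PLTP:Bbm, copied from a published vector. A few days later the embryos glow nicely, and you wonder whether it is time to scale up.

Not yet, because that glow tells you only that DNA arrived. Ask yourselves which cell is supposed to become the breeder's plant. It has the iron gene, and it has no Wus2 transgene. So where does its push to form an embryo come from? It comes from the cell beside it, which has to make enough WUS to share.

Axig1 is a weak promoter. It does fine when a cell need only supply itself, but here you could have beautiful fluorescence and never recover one useful shoot. Ten times as many embryos would not cure the shortage.

So first you put Wus2 under a strong promoter, and maize PLTP is the one to try, keeping it on Bbm too. Then you mix nine volumes of trait culture with one of morphogene culture, select for the trait's marker, and use PCR to throw out escapes and anything carrying morphogenes.

I am extrapolating from sorghum and maize, where the promoter explanation is still only probable. In millet, compare both promoters on a small scale and count morphogene-free events.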